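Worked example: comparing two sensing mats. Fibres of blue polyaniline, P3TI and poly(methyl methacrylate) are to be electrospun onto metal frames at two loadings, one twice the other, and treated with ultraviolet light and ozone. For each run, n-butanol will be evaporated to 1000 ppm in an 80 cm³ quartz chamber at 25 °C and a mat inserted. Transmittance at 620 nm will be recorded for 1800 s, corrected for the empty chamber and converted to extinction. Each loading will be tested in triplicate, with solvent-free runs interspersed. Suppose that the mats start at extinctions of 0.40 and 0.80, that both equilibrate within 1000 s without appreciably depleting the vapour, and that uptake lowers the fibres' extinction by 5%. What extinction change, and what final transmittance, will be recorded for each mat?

Extinction is taken here as the negative base-ten logarithm of transmittance. A 5% fall in the fibres' extinction gives an absolute change proportional to the starting value, provided that the fibres account for the measured extinction and both mats respond fully.

One possible complication is that the heavier mat could take up vapour more slowly or exhaust the supply in the small chamber. Both mats are stated to equilibrate within 1000 s without appreciable depletion, however, so by 1800 s they have reached equilibrium with the same concentration. Loading may affect the shape of the curve without affecting the fractional change at its end.

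Another is an optical contribution from something other than the fibres. Butanol does not absorb appreciably at 620 nm, and 1000 ppm is only roughly a tenth of saturation at 25 °C, so condensation on the quartz is not expected. The empty-chamber correction removes window losses, and frame-mounted mats have no substrate in the beam. Stray light would matter if it were comparable to the transmitted light, but even the denser mat passes about 16%, well within the normal measuring range. Scattering by the fibres is already included in their extinction and in the stated 5% decrease.

The lighter mat will therefore show an extinction change of −0.020, from 0.40 to 0.38, with transmittance rising from 39.8% to about 41.7%. The heavier mat will show a change of −0.040, from 0.80 to 0.76, with transmittance rising from 15.8% to about 17.4%. Doubling the loading doubles the extinction response, although the gain in transmittance is slightly smaller, about 1.5 percentage points against 1.9, because the scale is logarithmic. If extinction is instead defined with natural logarithms, the changes are the same and the final transmittances are 68.4% and 46.8%.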